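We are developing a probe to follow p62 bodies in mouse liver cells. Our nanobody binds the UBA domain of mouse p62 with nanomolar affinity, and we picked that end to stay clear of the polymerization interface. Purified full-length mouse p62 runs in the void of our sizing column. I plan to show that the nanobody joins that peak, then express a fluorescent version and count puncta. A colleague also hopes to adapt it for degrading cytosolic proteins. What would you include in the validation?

First find out whether your probe dismantles what you want to watch. A UBA nanobody can disrupt p62 oligomers with PB1 intact, so the complex may elute far later than the void. The evidence covers one nanobody and the mechanism is unknown, so yours could behave either way.

1. Run wild-type mouse p62 and the assembly-defective K7A/D69A mutant separately. These bracket the likely shift. Use the mutant's measured position, because p62's disordered regions make globular standards unreliable.

2. Run nanobody alone, then titrate it against fixed p62. Finish with an excess over subunits and free nanobody well above the dissociation constant.

3. Collect without gaps from the void through free nanobody. Examine the mutant's position and slightly earlier fractions first, since each bound nanobody adds about 13 kDa.

4. Run gels across the profile. Full-length p62 reappearing late supports disassembly, whereas missing protein suggests precipitation and fragments suggest proteolysis. Matching the mutant does not establish that it is monomeric.

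5. Count large particles by negative-stain electron microscopy at equal p62 concentrations, with and without nanobody.

6. Stain for p62 and count puncta in control and nanobody-expressing cells, with and without bafilomycin A1. A reduction that survives lysosomal blockade argues against faster clearance. Competition with ubiquitin could also reduce puncta, so interpret the counts alongside the purified-protein data.

If assembly is lost, choose another imaging probe. Your colleague may still find this one useful, but perhaps only for cargo dense enough to cluster LC3-interacting motifs without help from p62 polymers. The required density is unknown. They should compare soluble, oligomeric and organelle-bound mCherry-GFP reporters, scoring red-only puncta and protein loss. They should also include p62 fused directly to the targeting module as a positive control and verify dependence on p62 and ATG5. For soluble proteins, they should look for a binder that leaves the oligomers intact.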